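ATAC-seq is meant to map accessible DNA by tagging it with an enzyme. I read that the usual 37 °C suits unfixed nuclei, whereas formaldehyde-fixed ones give better promoter signal at 55 °C, possibly because crosslinks protect them. The broader point is that changing the material can move the optimum.

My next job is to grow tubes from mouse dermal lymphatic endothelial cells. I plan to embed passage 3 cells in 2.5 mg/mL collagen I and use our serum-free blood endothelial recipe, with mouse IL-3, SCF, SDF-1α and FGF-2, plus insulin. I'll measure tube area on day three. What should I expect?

Again the material changes while the protocol stays put, which tends to understate what the new material can do. My lymphatic cells are the fixed nuclei, and the medium is my 37 °C. I suspect I'll see few tubes and be tempted to blame the isolation.

Warming won't be my remedy, though. Human dermal lymphatic cells on these factors make mostly cords that seem to disassemble, and what gives them open networks in two to three days is a set of four drugs. Whether mouse cells agree needs testing. I'll run factors-only gels beside gels also given 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin at the first feed, renewing both media at 48 hours. If the remedy transfers, confocal sections at 72 hours should show more open lumens with the drugs.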